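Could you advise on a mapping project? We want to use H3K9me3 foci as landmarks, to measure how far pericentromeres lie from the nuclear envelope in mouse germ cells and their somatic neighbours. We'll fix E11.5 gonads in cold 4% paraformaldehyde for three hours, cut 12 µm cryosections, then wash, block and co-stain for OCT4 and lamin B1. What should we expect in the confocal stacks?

Your map assumes that one preparation reveals a target equally well in two kinds of cell. It need not. Staining depends on what survives processing in a form the antibody can recognise, and that can vary between adjacent nuclei.

Here, expect crisp somatic landmarks, while many OCT4-positive nuclei may look nearly empty. You would discard those cells, or decide that their pericentromeres had shed the mark. In fact, E11.5 germ cells retain H3K9me3 with some reduction, and routine fixation can make it seem lost. Altered epitope availability is suspected, though unproven.

What preserves the signal is more fixation, which you could hardly have guessed. After washing off the embedding medium, post-fix the slides for 30 minutes at 37 °C, for which 4% paraformaldehyde is a reasonable choice. Rinse briefly in PBS and block, without antigen retrieval. Set aside fresh gonads for drying-down nuclear spreads as well. These won't preserve your distances, but use them to confirm any difference in H3K9me3 intensity between the cell types.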